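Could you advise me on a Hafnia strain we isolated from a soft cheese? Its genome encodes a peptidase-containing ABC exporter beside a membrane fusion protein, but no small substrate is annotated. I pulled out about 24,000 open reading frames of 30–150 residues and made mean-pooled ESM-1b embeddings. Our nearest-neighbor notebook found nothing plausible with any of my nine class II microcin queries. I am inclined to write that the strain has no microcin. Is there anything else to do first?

Rerank the whole set by Manhattan distance on the raw embeddings before you write that. For each query q and frame x, add up |qᵢ − xᵢ| over all dimensions and put the lowest totals first. Euclidean distance should do about as well. Remove any unit-normalization step, which would turn Euclidean ranking back into cosine ranking.

Your notebook may well use cosine. Against 24,000 frames, that measure can fail for all nine queries together, so their agreement offers little reassurance. Your exporter also hints that something was missed.

Next, validate the exact pipeline. Mix your known microcins into all 24,000 frames and see whether each brings up others in its first five hits, disregarding itself. The case for switching rests on few comparisons, and not every lab sees the benefit, so trust this check.

Then plot the nearest 50 distances for each query and look for recurring top-two hits set off by a gap. Check those for a double-glycine-type leader, hydrophobic residues at −4, −7 and −12 from the cleavage site, and proximity to your exporter. If the control passes and nothing survives, write "not detected" and mention the unexplained exporter.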